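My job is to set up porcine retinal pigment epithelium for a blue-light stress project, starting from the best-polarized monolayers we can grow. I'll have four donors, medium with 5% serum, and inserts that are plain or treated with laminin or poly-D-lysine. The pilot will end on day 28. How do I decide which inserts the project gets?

The candidates differ in what lies between the cells and the well. If I judge a source by what gets through its support, I may blame the source for losses in the support.

A quick VEGF comparison between chambers invites that mistake. Four-hour basal:apical ratios can be even or backwards on coatings when the cells are properly polarized, perhaps because VEGF sticks underneath, perhaps because apical clearance takes longer. I'd be steered towards plain inserts and might discard our best starting material.

I'll decide from the cells themselves, by staining BEST1 in 10 µm frozen cross-sections. For each side I'll divide summed fluorescence by signal area, then take basolateral over apical, looking for values above one. VEGF will be secondary. The highest mean across donors wins, unless its margin is within donor variation, in which case resistance, morphology and culture success will decide.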